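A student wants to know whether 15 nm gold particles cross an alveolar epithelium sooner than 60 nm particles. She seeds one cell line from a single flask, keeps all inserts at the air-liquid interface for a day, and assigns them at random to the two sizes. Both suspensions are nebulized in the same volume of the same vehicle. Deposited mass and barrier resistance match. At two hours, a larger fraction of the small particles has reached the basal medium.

**Question 1. When can equal deposited doses give a misleading comparison of early crossing?**

They can mislead when the cultures carry different depths of surface liquid. Cells left under air establish their own layer, and after a day it can be several times deeper on one line than on another. Particles landing in a deeper layer are more dilute and have farther to travel, which may make the epithelium seem slow. A comparison between lines therefore calls for measuring depth before exposure and sampling that liquid separately afterwards. The delay is plausible, though it has not been proven.

**Question 2. Could unequal starting depths explain this student's result?**

No. Her inserts come from one line and one flask, spent the same time under air, and were assigned at random. Whatever layer these cells produce, both groups start with it, apart from chance variation that appears in the scatter between replicates. Nebulization adds the same liquid to each. She has no reason to sacrifice extra inserts to compare depths, and can compare the particle sizes directly.

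**Question 3. How should she finish the analysis?**

She should use the ordinary procedure. First, she confirms that the basal readings exceed the quantification limit and that the undersides were washed and the inserts moved to fresh plates after exposure, since stray aerosol can bypass the cells. Next, she divides each insert's basal gold by the mass deposited over the same area in empty wells. She then checks recovery by adding the gold in the apical rinses, cells and basal medium. Finally, she reports the difference between the mean translocated fractions with a confidence interval, and repeats the experiment with independent platings.

If those routine checks hold, she can conclude that the smaller particles cross this culture more readily during the first two hours at the tested dose.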